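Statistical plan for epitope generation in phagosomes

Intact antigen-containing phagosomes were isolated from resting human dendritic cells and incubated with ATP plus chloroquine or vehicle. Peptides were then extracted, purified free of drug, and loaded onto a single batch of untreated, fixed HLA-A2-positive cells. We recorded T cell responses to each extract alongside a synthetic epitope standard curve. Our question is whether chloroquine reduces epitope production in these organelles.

Convert responses to epitope equivalents within the standard curve's rising range, then divide the chloroquine yield by the vehicle yield for each preparation. Ratios reliably below one will indicate reduced production.

When presenting cells themselves encounter chloroquine, their surface HLA-A2 can fall unnoticed by a saturating peptide control, making direct staining necessary. Here, every extract is displayed by the same untreated cells, so HLA-A2 availability is equal and the ordinary paired comparison stands. Conclusions will cover resting-cell phagosomes, since TLR4 stimulation can alter the processing route.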